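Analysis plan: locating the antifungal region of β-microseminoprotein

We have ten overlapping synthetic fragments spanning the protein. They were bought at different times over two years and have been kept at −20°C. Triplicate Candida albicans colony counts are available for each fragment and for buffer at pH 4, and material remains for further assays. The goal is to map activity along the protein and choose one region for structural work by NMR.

Colony counts from stored β-microseminoprotein fragments reflect both the potency of each sequence and any inhibition by bound calcium. Inhibition can persist at pH 4 with no calcium added, so a map built from the existing counts could miss the active region.

We will therefore reassay all fragments before ranking them. Each will be tested at 25 µM, alone and premixed with 25 µM EDTA, beside buffer, EDTA alone, and known active peptide with EDTA. Replicates will contain about 10,000 cells in low-salt pH 4 buffer and be plated after four hours at 37°C.

The mapping variable will be 100 × (1 − colonies with fragment and EDTA / colonies with EDTA alone), which accounts for chelator toxicity. Killing relative to plain buffer will be reported separately. Negative fragments will be repeated with 50 µM EDTA and a corresponding control.

Trace calcium is only the inferred cause of storage losses, and EDTA cannot reverse degradation. We will confirm the leading region and any close rivals with fresh peptide before committing NMR time.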